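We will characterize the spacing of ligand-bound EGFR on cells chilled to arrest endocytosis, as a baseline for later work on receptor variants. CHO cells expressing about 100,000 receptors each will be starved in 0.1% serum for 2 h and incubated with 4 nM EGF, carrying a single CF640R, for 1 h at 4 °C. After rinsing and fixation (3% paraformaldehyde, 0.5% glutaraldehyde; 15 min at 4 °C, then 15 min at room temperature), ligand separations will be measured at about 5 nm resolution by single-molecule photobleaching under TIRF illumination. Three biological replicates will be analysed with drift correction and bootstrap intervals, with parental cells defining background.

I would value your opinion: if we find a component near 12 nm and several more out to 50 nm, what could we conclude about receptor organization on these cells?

Let's follow a receptor. After starvation it sits mostly unoccupied at the surface. As we chill it, diffusion slows and endocytosis essentially stops, but over the hour it can still bind EGF and meet partners. Its membrane becomes more ordered and microtubules disassemble, so its arrangement may differ from that at 37 °C. Since we set out to describe chilled cells, it is still in our intended state.

During the cold rinse, little EGF dissociates. Could the receptor then regroup when we warm the fixative? It would have to remain mobile after 15 minutes in 0.5% glutaraldehyde, which crosslinks rapidly even in the cold. Substantial rearrangement or internalization is unlikely.

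Could its neighbours simply be there by chance? With roughly 1,000 to 2,000 square micrometres of membrane, we have 50 to 100 receptors per square micrometre, only some labelled. Even at full labelling, only roughly 5% would have a random neighbour within 15 nm. Chance pairs matter more towards 50 nm, but they give a smoothly rising background, not reproducible peaks. Parental cells cannot reveal that background, so we include it in the fit.

With components resolved above it, we can conclude that EGF-bound receptors on these chilled cells form assemblies larger than dimers. The 12 nm component fits two ligands on a back-to-back dimer, and the longer ones support higher oligomers. We cannot count subunits or specify a unique geometry, because unoccupied receptors are invisible and similar distances merge. We have a sound baseline for variants measured at matched expression under the same conditions.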